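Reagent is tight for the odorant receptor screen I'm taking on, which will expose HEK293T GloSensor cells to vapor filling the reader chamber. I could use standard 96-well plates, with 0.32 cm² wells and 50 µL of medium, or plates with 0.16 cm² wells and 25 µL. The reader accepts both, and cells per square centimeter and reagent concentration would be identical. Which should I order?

Cutting the liquid around a living sensor gives me pause, because that liquid also maintains it. In standard wells, going from 50 to 20 µL costs about two thirds of the vapor response, perhaps through drying, osmotic stress or reduced substrate.

Those explanations all need a shallower layer or less medium per cell. Would I have either? Spreading 50 µL over 0.32 cm² gives about 1.6 mm, and so does spreading 25 µL over 0.16 cm². Half as many cells share half as much substrate. Nothing has been thinned.

I'll make the ordinary economy, order the smaller wells, and run them all at 25 µL, which halves my reagent use.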